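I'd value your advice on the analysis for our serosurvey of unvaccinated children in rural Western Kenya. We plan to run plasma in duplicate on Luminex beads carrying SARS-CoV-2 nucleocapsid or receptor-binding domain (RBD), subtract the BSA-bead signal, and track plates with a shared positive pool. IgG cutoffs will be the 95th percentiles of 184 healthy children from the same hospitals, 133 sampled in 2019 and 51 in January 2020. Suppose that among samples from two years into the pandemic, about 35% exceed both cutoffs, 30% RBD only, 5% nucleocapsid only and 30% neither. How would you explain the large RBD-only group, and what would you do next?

A 95th-percentile cutoff gives roughly 5% false positives, far short of 30%. Could infections among the January 2020 controls have inflated your thresholds? About nine controls lie above each cutoff, so a substantial shift would need several infected children. That is implausible in rural Kenya before the country's first confirmed case in March, so keep them. Vaccination is excluded, but nucleocapsid IgG is often weak after mild childhood infection and fades faster than RBD IgG.

Most RBD-only children were therefore probably infected and have lost, or never developed, detectable nucleocapsid antibodies. I'd report about 65% RBD seropositivity, adjust for assay performance, and confirm a subset by full-spike ELISA or surrogate neutralisation.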